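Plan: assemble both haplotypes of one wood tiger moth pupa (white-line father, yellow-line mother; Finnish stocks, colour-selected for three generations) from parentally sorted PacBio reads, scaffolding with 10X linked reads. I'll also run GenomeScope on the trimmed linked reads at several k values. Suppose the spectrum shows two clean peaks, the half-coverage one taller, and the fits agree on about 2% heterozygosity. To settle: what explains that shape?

Let's draw the two haplotypes and slide a k-mer window along them. Where they match, we get one k-mer at full coverage. Where they differ, we get two distinct k-mers, each at half coverage. With 2% heterozygosity and k of 21, the chance that a window contains no difference is 0.98 to the power 21, or about 0.65. The remaining 35% of windows each give two k-mers, so we have roughly 0.70 half-coverage k-mers for every 0.65 at full coverage. The half-coverage peak is also narrower, so it stands clearly taller, and increasingly so at larger k.

Could our breeding scheme have produced this? Selection in small stocks can lose variation, and crossing lines can restore it. But three generations create essentially no new sequence differences. The pupa still carries two haplotypes drawn from Finnish founders, and drift within separate lines does not, on average, make those more different than two drawn from the founding population. Substantial inflation would require deeply diverged source stocks, which nothing here suggests. Colour selection should affect mainly the colour locus and its surroundings, while any shared ancestry would lower the first peak.

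We might also wonder about sex chromosomes, since a female's Z and W both sit at half coverage. They make up only a modest fraction of the genome, though, whereas we need about a third of all windows to differ. They could nudge the estimate upward but could not produce this shape alone.

So the shape is explained by a highly heterozygous diploid genome, with about one difference per 50 bases between this pupa's haplotypes, most plausibly reflecting standing variation inherited from the wild founders. The line cross needs no special role, although a precise population figure would require wild individuals. This much divergence also gives us plenty of parent-specific k-mers for sorting the PacBio reads.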